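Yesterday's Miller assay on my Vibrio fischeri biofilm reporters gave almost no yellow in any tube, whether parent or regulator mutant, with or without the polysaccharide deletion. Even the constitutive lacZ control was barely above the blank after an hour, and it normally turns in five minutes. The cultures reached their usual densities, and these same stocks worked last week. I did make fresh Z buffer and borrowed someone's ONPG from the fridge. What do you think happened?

The failed constitutive control points to the assay, and I suspect the new Z buffer slightly more than the borrowed ONPG.

1. The Z buffer may have the wrong pH or composition, often from mixing up the phosphate salts or their hydrates. It should be pH 7.0, with 60 mM Na2HPO4, 40 mM NaH2PO4, 10 mM KCl, 1 mM MgSO4 and 50 mM beta-mercaptoethanol added on the day.
2. The ONPG may be too dilute, degraded or a different compound, such as IPTG. Make your own at 4 mg/mL. Hydrolysed ONPG looks yellow, so a colourless stock suggests the wrong contents more than old age.
3. Permeabilisation may have failed if the SDS or chloroform was missed or changed. Use fresh reagents and vortex for ten seconds.

Check the buffer pH first, which takes a minute. Then assay the constitutive control in four tubes, crossing yesterday's and trusted buffer with borrowed and fresh ONPG. Whichever reagent the colourless tubes share is the culprit. Add sodium carbonate before judging, because the product is much paler at low pH.

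If all four fail, try purified beta-galactosidase or induced lac-positive E. coli in the good reagents. Yellow there points to your lysis or cultures, so restreak from the freezer with selection. Either way, discard yesterday's numbers and rerun once the control turns in five minutes again.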